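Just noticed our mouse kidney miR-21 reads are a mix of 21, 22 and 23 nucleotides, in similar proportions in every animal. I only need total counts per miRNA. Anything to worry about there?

No, that's normal. These are isomiRs, produced mostly by slightly variable Drosha and Dicer cleavage and by trimming or tailing at the 3' end. miR-21 is well known for them, and similar proportions across animals are reassuring.

For total counts, sum the variants for each mature miRNA, keeping the 5p and 3p arms separate. Just check that your pipeline doesn't require an exact match to the annotated length, which would discard real reads. Allowing two or three nucleotides of variation at the 3' end is enough. Then take the raw summed counts into DESeq2 or edgeR as usual.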